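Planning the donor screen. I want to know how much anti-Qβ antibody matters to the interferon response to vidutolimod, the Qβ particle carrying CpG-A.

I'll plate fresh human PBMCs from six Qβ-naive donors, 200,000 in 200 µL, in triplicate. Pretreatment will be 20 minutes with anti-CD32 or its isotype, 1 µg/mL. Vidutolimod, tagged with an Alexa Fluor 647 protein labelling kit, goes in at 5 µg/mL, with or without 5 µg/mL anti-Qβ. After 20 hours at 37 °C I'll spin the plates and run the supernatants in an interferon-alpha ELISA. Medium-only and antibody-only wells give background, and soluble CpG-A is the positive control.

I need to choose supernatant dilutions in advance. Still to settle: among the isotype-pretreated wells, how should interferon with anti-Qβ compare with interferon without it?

Interferon-alpha here comes mainly from plasmacytoid dendritic cells, once CpG-A reaches their endosomal TLR9. Packaged in Qβ, the DNA depends on particle uptake, which is poor without antibody. Anti-Qβ supplies a route through Fc receptors, notably CD32, and naive donors should bring little antibody of their own.

One concern is that the dye modifies capsid lysines and could mask epitopes or change uptake. However, each particle has 180 coat subunits, so ordinary labelling should leave ample antibody sites. Another is that the isotype could occupy CD32, but monomeric IgG at 1 µg/mL, about 7 nM, competes poorly with multivalent complexes for this low-affinity receptor. Neither is likely to erase the contrast.

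Interferon should therefore be much higher with anti-Qβ, probably tenfold or more, while wells without it stay near background. As a rough estimate, expect hundreds to several thousand pg/mL with antibody, varying considerably by donor. For an ELISA topping out near 1,000 pg/mL, run the wells without anti-Qβ and the background controls at 1:2. Run wells with particles plus anti-Qβ, and the soluble CpG-A controls, at 1:5 and 1:50, freezing the remainder for repeats.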